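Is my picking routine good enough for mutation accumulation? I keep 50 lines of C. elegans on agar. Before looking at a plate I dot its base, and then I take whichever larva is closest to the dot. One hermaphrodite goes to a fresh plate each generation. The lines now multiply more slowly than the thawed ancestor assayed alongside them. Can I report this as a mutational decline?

Yes, you can. Picking becomes a worry with microbes, where a colony holds many generations of cells and a toothpick reaches only one patch. Always taking the center gives slower, more stress-tolerant lines than taking the edge, which is why such colonies should be suspended whole before transfer.

You, however, move one animal every generation. The worm is the whole bottleneck, so there is no colony region to favor and nothing to mix. Keep your routine, divide the mean fitness change by the generations elapsed, and estimate its uncertainty from the variation among lines.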